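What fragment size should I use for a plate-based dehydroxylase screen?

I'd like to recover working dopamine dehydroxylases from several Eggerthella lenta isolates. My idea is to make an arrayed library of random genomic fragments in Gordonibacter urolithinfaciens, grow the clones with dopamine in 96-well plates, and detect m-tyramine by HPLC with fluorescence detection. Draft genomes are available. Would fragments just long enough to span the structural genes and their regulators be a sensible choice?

No, those fragments will give you negative wells even when they contain the right enzyme. In G. urolithinfaciens, the dopamine dehydroxylase is inactive without its accessory genes, and every one of dadhD–H is required. A random fragment that misses one fails just as a designed insert would. Screening more clones won't help if none is long enough.

Since you have genomes, replace the random library with a targeted panel. Find the whole locus in each isolate and clone dadhA–I together with dadR and dadS. Leave in the helicase-domain gene and the hypothetical gene, which look like passengers but are both needed. Don't try to cover the gap with a helper plasmid bearing the catechin accessory set, because it does not support the dopamine enzyme.

Your HPLC readout is suitable because it measures product. Confirm separation with dopamine and m-tyramine standards, and put donor and empty-vector wells on each plate. Then array one full-cluster construct per isolate and keep the clones that make m-tyramine.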